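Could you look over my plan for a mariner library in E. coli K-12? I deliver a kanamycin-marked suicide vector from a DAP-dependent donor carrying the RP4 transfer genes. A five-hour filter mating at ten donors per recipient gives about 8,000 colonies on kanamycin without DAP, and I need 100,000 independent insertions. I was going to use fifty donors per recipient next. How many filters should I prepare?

Hold off on adding donors, because they may be killing your recipients. Ordinary suicide vectors lack entry exclusion, so a cell that has received one keeps being mated with and can die. This is lethal zygosis.

Clone the RP4 exclusion gene trbK into your vector, with a promoter and ribosome-binding site active in K-12. It must be transferred, since a copy left in the donor cannot protect recipients. Inside the transposon is the tested position, although it then persists and may affect fitness or later RP4 matings.

Run the old and new vectors at 1:1, 10:1 and 50:1 in triplicate, keeping recipient input and mating time fixed. Include donor-free filters. Plate without DAP, both with and without kanamycin, and divide total viable recipients by the donor-free count to get survival. A decline with donor excess that trbK reverses indicates lethal zygosis. The benefit at 50:1 is unproven, so lower the ratio or shorten the mating if losses persist.

Choose the condition giving the most mutants per filter, then count unique insertions to decide how many filters you need.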